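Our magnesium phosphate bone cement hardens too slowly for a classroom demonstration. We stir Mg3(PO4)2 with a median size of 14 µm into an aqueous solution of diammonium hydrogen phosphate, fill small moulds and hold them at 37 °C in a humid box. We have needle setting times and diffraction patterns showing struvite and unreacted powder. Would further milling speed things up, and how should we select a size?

Begin with what supplies the reaction. In pastes carried in water-free glycerol, water must travel inward, and fine powder can apparently impede it enough to yield dittmarite in place of struvite. Here the liquid is an aqueous solution, so water surrounds the grains from the moment of mixing. That entry problem is absent, and the ordinary surface area argument applies.

Setting begins as grains dissolve and products crystallise between them. A sphere of diameter d and density ρ has area πd² and mass ρπd³/6, so its area per unit mass is 6/(ρd). If early dissolution is proportional to area, halving the diameter roughly doubles the initial rate. Finer powder should therefore set sooner. This is only a guide, because real powders span many sizes and milling also alters crystallinity.

1. Reserve some starting powder, and mill other portions to about 10, 7 and 4 µm. Verify the sizes by laser diffraction in isopropanol.
2. Mix each with the same solution at the same powder-to-liquid ratio and temperature, so that any difference reflects milling.
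3. Time the set with the same needle, using three specimens per powder. Note whether there is enough time to fill the moulds, since finer powder also shortens working time and may thicken the mix.
4. At a common age, such as 24 hours, quantify all crystalline phases by Rietveld refinement.
5. Divide each weight fraction by its molar mass. With P as the total moles of products containing one magnesium each, and R as the moles of Mg3(PO4)2, which contains three, the reacted share is P/(P + 3R), neglecting amorphous material. Faster setting need not mean complete reaction, because salt or liquid can run out.
6. Plot setting time against size, and adopt the powder that fits the lesson while remaining workable.

Go ahead and mill the whole batch to that size.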